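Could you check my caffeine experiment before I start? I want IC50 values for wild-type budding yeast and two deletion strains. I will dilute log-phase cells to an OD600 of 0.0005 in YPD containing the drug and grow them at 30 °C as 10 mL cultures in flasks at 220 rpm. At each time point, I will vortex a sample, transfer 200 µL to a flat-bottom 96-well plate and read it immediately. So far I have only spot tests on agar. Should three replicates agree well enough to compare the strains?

The usual way to judge an inoculum is to count founders and take 1/√N as the relative sampling error. Its flaw is that it ignores where cells grow. In unshaken wells, sparse yeast settle and form separate microcolonies, so replicate readings depend on which colonies lie in the beam. Such cultures need a continuous lawn, for which OD600 0.01 in 200 µL is a starting point.

Your cells, however, grow in shaken flasks and enter the plate as a fresh suspension. They have no opportunity to form colonies there. With tens of thousands of founders or more per flask, sampling error is below 1%. Keep your inoculum and proceed as planned.

1. Prepare ten twofold caffeine dilutions, beginning at twice your agar concentration, plus an untreated control for each strain.
2. Inoculate each replicate series from its own log-phase preculture. Three replicates are a reasonable start, and you can run them on separate days.
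3. Follow the untreated wild type to find when it leaves exponential growth, and sample all flasks at that time.
4. Vortex and read promptly. Dilute any sample above the reader's linear range, subtract the medium blank and correct for the dilution.
5. Divide each OD by that of the same strain's untreated control.
6. Fit y = bottom + (top − bottom)/(1 + 10^((log IC50 − x)H)), where y is relative OD, x is log10 concentration and H is the slope, which is negative for a falling curve. Use these ODs because strongly inhibited cultures may give no usable growth rate.
7. Compare log IC50 values between strains, with confidence intervals based on the independent replicates.

If the intervals are too wide for the difference you care about, add replicates. You can interpret the scatter as ordinary biological and handling variation.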